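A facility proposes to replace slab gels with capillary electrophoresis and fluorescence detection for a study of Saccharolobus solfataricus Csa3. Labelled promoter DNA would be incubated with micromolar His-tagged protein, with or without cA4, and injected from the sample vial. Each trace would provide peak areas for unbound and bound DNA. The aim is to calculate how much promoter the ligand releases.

A capillary detector counts only the DNA that reaches it. Micromolar Csa3 precipitates with DNA in the vial, and cA4 prevents this, so the detectable total can change without any release.

Let T be the DNA-only signal at equal input, with all areas corrected for injection and migration time. Then f = free area/T, c = complex area/T and s = other signal/T. With no well to inspect, settled material falls into m = 1 − f − c − s. It follows that Δf = −Δc − Δs − Δm. If c holds and m falls, the free peak grows with no loss of complex. Dividing by each trace's own total would disguise this as a smaller bound fraction.

Therefore track c and m separately, and inject unrelated DNA of similar length under the same conditions. Then spin the mixtures for 5 minutes at 6000 rpm, measure the remaining protein and DNA, and determine Kd in cleared solution for both DNAs with no ligand, excess cA4 and a nonbinding analogue. Report release only if cA4 raises promoter Kd beyond replicate error and the analogue's effect.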